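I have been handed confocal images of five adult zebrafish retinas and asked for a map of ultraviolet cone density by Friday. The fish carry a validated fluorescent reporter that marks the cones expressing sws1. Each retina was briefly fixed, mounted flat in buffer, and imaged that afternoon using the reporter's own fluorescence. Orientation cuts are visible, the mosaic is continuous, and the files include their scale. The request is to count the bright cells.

Can I trust a count of labelled cones here? I would hesitate after wholemount in situ hybridization, because that processing apparently removes photoreceptors and can leave a low, distorted map. I would then use the label for identity and count by morphology in an unhybridized eye.

But these retinas were only fixed and mounted, and their signal comes from the reporter. They never went through the treatment that worries me. I will count the bright cells on a systematic random grid, divide by frame area, smooth at the grid spacing, and send the maps as requested.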